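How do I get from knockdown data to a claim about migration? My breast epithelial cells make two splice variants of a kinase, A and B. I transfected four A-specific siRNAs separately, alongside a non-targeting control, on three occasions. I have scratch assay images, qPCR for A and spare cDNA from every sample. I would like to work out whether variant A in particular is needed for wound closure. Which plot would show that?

Best answer: The natural first move is to plot closure against remaining A. That treats B as constant, yet siRNAs against one variant often push the other up or down. These shifts are reproducible, differ between siRNAs and are usually smaller than the target's drop. Your cells could therefore be responding to A, to B or to their balance.

Use the spare cDNA to measure B and a shared region in every sample. Calculate 2^(−ΔΔCt) against the control for A (T) and B (S). Accept a shift in B as real if it recurs and exceeds the variation between control transfections. Then plot closure against T, S and T/S, keeping the siRNAs separate.

Keep any siRNA that lowers A both absolutely and relative to B. If both fall about equally, count it as whole-gene knockdown. Your claim is strongest if closure slows whichever way B moves, and if knocking down B gives a different phenotype. Otherwise, state that changes in B or off-target effects remain possible explanations.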